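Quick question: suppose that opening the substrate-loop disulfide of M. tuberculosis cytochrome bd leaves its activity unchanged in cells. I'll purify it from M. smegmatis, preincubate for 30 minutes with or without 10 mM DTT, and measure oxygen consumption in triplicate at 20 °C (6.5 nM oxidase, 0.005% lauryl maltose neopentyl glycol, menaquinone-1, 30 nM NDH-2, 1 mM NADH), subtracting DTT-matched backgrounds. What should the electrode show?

My first thought is that DTT can consume oxygen itself, both through trace-metal oxidation and by reducing menaquinone-1, which then auto-oxidizes. That could steepen the raw trace, but the DTT-matched background accounts for it. NDH-2 and excess NADH should already keep the quinone largely reduced, so I expect little extra oxidase turnover from DTT as an electron source.

Next I wonder whether detergent could make the loop depend on its disulfide in a way it doesn't in a membrane. That would require solubilization to remove contacts that hold the opened loop in a working shape. It is possible, but this detergent is mild, both samples contain it, and nothing given points to such a loss. A general change in activity on solubilization would cancel in this comparison of one enzyme with itself.

On your premise, I expect essentially the same background-subtracted oxygen consumption with and without DTT, perhaps over a higher background with DTT. To report that as showing the disulfide is dispensable, I would confirm by thiol labeling that the preincubation opened it.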